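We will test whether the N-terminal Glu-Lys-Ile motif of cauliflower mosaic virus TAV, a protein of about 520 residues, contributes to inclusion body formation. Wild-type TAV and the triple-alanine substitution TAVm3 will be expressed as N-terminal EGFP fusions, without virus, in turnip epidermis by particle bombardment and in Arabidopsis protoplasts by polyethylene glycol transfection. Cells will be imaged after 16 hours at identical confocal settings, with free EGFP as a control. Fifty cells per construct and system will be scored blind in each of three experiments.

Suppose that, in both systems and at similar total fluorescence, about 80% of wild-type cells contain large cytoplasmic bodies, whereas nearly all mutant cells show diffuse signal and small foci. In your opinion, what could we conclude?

Fluorescent tagging works best on proteins that fold independently of the tag and do not need the tagged end free. TAV self-associates and the motif lies near the junction, so I have to consider whether EGFP obstructs assembly or promotes it through weak dimerization.

Serious obstruction does not fit, because the wild-type fusion makes large bodies, as untagged TAV is known to do. Tag-driven aggregation fits poorly too, since the mutant carries the same EGFP and stays largely diffuse, and free EGFP checks the tag alone. To reverse the interpretation, the tag would have to disable assembly specifically in the mutant. That is possible, but nothing here suggests it.

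Lower mutant abundance could also prevent large bodies from forming, but similar total fluorescence and agreement between two cell systems argue against a large enough shortfall.

I would conclude that the Glu-Lys-Ile motif contributes to efficient formation of large TAV inclusion bodies, without any need for other viral products. The small foci suggest that some self-association survives and that growth or coalescence is impaired. I would not yet claim that these residues form a direct contact, since the substitution could alter local folding or host interactions, or that the defect is equally strong during infection.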